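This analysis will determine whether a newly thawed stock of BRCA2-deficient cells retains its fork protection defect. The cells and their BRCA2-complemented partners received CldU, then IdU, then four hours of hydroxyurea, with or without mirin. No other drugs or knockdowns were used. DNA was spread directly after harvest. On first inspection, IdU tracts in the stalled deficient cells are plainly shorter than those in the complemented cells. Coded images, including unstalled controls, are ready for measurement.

Direct spreads can miss degradation when one labelled strand survives and keeps the tract looking full length, as appears to occur under RAD52 inhibition. That situation calls for S1 nuclease before spreading. These BRCA2-deficient cells lose both nascent strands, and their shortening is already visible, so digestion is unnecessary.

We will measure IdU lengths in dual-labelled fibres from the existing images and compare the median from each biological replicate across conditions. Shortening that depends on stalling, and is rescued by mirin and by BRCA2 complementation, will confirm the defect.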